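Anyone measuring cysteine would expect a protective capping reagent to report what was free in the cell. My reading says that it also strips cysteine from a reversible pyruvate complex. Two pools become one number, and a fall in the free pool can disappear.

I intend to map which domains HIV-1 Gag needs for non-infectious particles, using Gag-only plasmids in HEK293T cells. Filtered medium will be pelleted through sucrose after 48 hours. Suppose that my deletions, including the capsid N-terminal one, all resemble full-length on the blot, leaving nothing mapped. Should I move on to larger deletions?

My assay also merges different states of one molecule, and losing one state can go unnoticed while another sustains the total. Particles correspond to free cysteine, and Gag on shed membrane probably supplies the other pool. I might walk straight past an essential domain. Here the second pool probably leaves the cells ready-made, so omitting a reagent won't help.

That capsid deletion can give a convincing band and no recognizable particles. Before cloning anything else, I'll examine the existing mutants by thin-section electron microscopy, fixing independent transfections at harvest with full-length and empty-vector controls. Spherical buds and free particles would justify cutting further. Broad dense patches alone would suggest defective assembly, and I would then image the pellet too.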